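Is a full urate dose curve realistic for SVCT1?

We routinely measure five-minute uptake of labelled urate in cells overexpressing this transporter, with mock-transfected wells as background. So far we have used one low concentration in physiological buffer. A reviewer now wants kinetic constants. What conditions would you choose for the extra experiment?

Choose pH 10, buffered with 20 mM CAPS, after a quick tracer check. Neutral buffer holds too little urate to define this curve, whereas alkali lets you reach 1.5 mM. Expect essentially undiminished SVCT1 uptake over five minutes. Deducting for the dianion or for harsh conditions would wrongly rule out a usable assay.

Since this rests on few replicates, confirm that background-corrected uptake at 10 µM matches that at pH 7.4, with sodium equal and monolayers undamaged. Then fit the alkaline series, and tell the reviewer that the constants apply to pH 10.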